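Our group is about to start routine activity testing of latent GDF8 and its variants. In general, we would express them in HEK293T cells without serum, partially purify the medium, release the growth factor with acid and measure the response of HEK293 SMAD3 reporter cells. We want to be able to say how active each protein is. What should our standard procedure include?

Include an empty-vector preparation, purified and diluted exactly like your samples. After acid, such HEK293T material activates these reporters by itself, so total signal can overstate GDF8 activity.

Give samples, this mock and plain buffer one hour at pH 2.5, neutralize, and read them alongside untreated mock after 18–24 hours on cells. Correct any buffer response first. Also test samples and mock with 100 nM GASP1, an antagonist that removes most of a GDF8 preparation's signal but leaves the background.

When background could sway a conclusion, activate with the protease TLL2. Transfect 50 ng of plasmid per reporter well in a 96-well plate, and add latent protein 24 hours afterward.

*"Can we count on TLL2 working for every variant?"*

No. In this system it activates GDF8 and GDF8/GDF11 chimeras without the extra background, and their relative activities resemble those after acid. That doesn't guarantee complete activation, or cleavage of a new variant. Keep acid where the background is immaterial. Everywhere else, use TLL2 with mock, GASP1 and no-TLL2 wells.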